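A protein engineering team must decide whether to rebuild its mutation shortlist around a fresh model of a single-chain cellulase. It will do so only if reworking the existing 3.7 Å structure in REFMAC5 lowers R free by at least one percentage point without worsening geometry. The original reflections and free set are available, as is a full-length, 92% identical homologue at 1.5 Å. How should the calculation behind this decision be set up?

Refine without riding hydrogens, weight automatically, and use homologue restraints followed by a separate jelly-body run. The reasoning starts from the data.

1. A crystal diffracting to 3.7 Å supplies few reflections per coordinate, so refinement needs outside information. Homologue restraints supply distances from a better-determined structure, while jelly-body restraints damp changes in the model's current distances.
2. R free is Σ||Fobs| − |Fcalc|| / Σ|Fobs| over withheld reflections, so it depends on every setting that changes the model.
3. Counting parameters suggests that riding hydrogens are harmless. In practice, for single chains at this resolution in REFMAC5, they usually raise R free by about half a point, for reasons still unsettled. That is half the team's threshold, enough to hide a qualifying improvement.
4. Hand-set weights usually lose slightly more, and consecutive restraint runs give the lowest R free more often than combined ones.

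Hence set MAKE HYDROGEN NO, run 40 cycles with ProSMART restraints, then 20 with RIDG DIST SIGM 0.01 and no external restraints. Compare alternatives in LORESTR, and apply the team's criterion to the model with the lowest Q-score, which combines R free and MolProbity percentile.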